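Seeing phosphate in the usual pocket of a 14-3-3 protein, a hurried crystallographer would model the intended peptide there. Yet the occupant can be the linker that tethers the peptide, lying backwards, probably because the kinase used in preparation phosphorylated it too. Any reactive step may produce an unplanned form that passes for a familiar one.

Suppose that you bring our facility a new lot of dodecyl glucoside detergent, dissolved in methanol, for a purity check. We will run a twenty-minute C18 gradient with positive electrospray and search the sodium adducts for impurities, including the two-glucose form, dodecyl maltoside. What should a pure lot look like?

Our ion source, like that kinase, may do more than it is asked. Its products would occupy an expected mass, as the linker occupies an expected pocket, so a good lot might appear contaminated.

Expect one main peak, possibly with a faint two-sugar ion beneath it. Mono-rhamnolipids can give such ions, probably because electrospray attaches released rhamnose to intact molecules. For glucosides we can only suspect this. Ask us to overlay the traces 162.053 Da apart, and treat exact coelution as a possible artifact, without presuming that the heavier ion is the parent. Supply both pure standards. The maltoside locates the true impurity peak, and the glucoside, at your sample's concentration, tests whether our source creates the ion.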